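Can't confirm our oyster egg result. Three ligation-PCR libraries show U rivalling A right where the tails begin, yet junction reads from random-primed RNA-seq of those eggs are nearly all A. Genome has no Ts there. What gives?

My best bet is that the amplicons overstate the U. Ligation-PCR can show U rivalling A at the start of tails when other methods find little, and all three libraries would share that bias. The cause is uncertain. Homopolymer errors may contribute, or the two methods may be sampling different molecules. Ligation-PCR favours short tails, including nearly deadenylated RNAs with Us added at or near the end of the UTR. RNA-seq junction reads are usually recognised by a run of As, so those molecules get discarded. The Us could therefore be technical, or real but from a heavily enriched minority.

First, though, rule out a strand mix-up, because unflipped reverse reads turn poly(A) into poly(T) and give a suspiciously even split. Inspect 50 to 100 U-containing reads, oriented by the gene primer and adapter. Pure T runs confined to one read direction mean the script needs fixing. A proper UTR followed by a few Us and then adapter suggests short uridylated tails. A recurring longer sequence suggests a ligated RNA fragment or primer artefact, which you can identify against your oligos and the genome and filter out.

Next, split the amplicons by tail length. If U fades in tails above about 25 bases, short-tail enrichment is plausible, but these reads alone can't exclude an artefact. Search the raw RNA-seq too, using the last 20 or so templated bases as bait and tallying whatever follows without requiring As. For each gene and method, count Us at each position out of the tails reaching it. A few dozen junction reads can distinguish half from a few percent. Check whether that library was poly(A) selected, as many random-primed ones are, and if so use a ribodepleted one. Even without selection, random priming covers the last few bases of an RNA poorly, so missing short U tails proves little. However, Us followed by long poly(A) should show up, and their absence would point to a ligation-PCR artefact.

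For the next attempt, use unselected total RNA, an adapter with randomised ligating bases and a UMI, minimal cycles and no tight size cut. Avoid RT primers ending in several Ts, which favour A-ended tails. Spike in a known mixture of short uridylated and long pure A RNAs to measure the enrichment, and include a no-ligase control for mispriming.

For a further check, try circular RT-PCR on decapped RNA for two genes, though like Sanger clones it still involves ligation and PCR. Unless a method without adapter-anchored PCR agrees, report the U as a possibly technical amplicon observation. I wouldn't quote the fraction as representative of egg mRNA or infer a mechanism from it.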